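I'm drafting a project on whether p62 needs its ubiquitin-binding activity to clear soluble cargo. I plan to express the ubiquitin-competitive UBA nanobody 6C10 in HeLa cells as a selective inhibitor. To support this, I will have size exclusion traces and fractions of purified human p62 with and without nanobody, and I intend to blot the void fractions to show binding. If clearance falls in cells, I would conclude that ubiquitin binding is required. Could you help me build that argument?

A fall in clearance wouldn't establish that, because 6C10 changes two things. It competes with ubiquitin, and it also breaks up p62 oligomers, despite binding far from the PB1 assembly domain. Recruited p62 must oligomerize to clear soluble cargo, so either change could explain your result.

Settle the assembly question before the cell work.

1. Incubate 12.5 µM p62 with 0–8 equivalents of nanobody for 2 h at 4 °C.
2. Run these beside nanobody alone and 50 µM assembly-defective K7A/D69A p62.
3. Analyze all the fractions on gels, excluding precipitation and proteolysis. Expect intact p62 to leave the void and elute near the mutant. A blot of the void alone would miss that material and could look like poor binding.

To isolate ubiquitin binding, you need a perturbation that spares assembly. You could try another competitive binder, or a ubiquitin-binding mutant expressed in p62 knockout cells. Put either through the same column check, since distance from PB1 guarantees nothing.

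Report any 6C10 effect as interference with p62, and claim a requirement for ubiquitin binding only if a perturbation that preserves assembly also reduces clearance.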